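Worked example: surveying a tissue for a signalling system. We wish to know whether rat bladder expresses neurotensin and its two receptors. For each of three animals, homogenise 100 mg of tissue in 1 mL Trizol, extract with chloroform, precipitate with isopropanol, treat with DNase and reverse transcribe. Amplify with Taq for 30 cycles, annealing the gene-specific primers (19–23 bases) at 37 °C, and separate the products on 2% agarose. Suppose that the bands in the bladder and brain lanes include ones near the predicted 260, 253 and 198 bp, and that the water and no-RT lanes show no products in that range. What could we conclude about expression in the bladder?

A band demonstrates expression only if it was copied from the intended transcript. Contaminating amplicon or genomic DNA could supply a false template, but either should also give products in the water or no-RT lanes. With those lanes clear in the relevant range, and the RNA treated with DNase, the bands very probably derive from RNA.

Which RNA is less certain. Primers of 19–23 bases typically melt at roughly 55–65 °C, so annealing at 37 °C is some 20 degrees too permissive. Partial matches at the 3′ end can then prime on unrelated cDNAs, and Taq extends them as the reaction warms. Each such product acquires perfect primer sites and amplifies efficiently thereafter. The negative controls cannot reveal this, because they contain no cDNA.

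To mislead, a stray product need only fall within roughly 10–20 bp of the predicted size on this gel. That would be an unlikely coincidence for a single clean band, but it is quite plausible among the several bands expected here. Agreement between animals and with brain helps little, since the same abundant transcripts would misprime in each sample.

The bands are therefore compatible with expression, and some may be genuine, but they do not establish that bladder expresses neurotensin or either receptor. The PCR should be repeated with an annealing gradient of about 55–65 °C, and the 260, 253 and 198 bp products sequenced. Confirmed products would show that the mRNAs are present in whole bladder, leaving protein and cell type to be determined.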